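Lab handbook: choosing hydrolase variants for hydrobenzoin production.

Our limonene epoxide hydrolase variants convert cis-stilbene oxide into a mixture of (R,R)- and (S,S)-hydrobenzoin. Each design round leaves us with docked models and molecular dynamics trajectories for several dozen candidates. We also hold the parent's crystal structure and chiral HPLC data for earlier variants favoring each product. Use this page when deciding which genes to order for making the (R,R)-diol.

A quick ranking from counts of near-attack conformations may name the wrong enantiomer as often as a coin toss. Both reacting carbons carry phenyl rings. Simulated water stops about 2.8 Å from carbon, while the deciding clashes and ring conjugation apparently develop near 2.4 Å, in the transition state. More sampling cannot supply them, so calculate both transition states.

1. Shortlist as many candidates as you can afford. Reject none on unvalidated counts, which could discard the best.
2. Cut a cluster of 300–350 atoms containing substrate, water, catalytic residues and pocket lining, because the lining shapes selectivity. Assign protonation from the mechanism, cap cut bonds with hydrogens, and fix selected boundary atoms to preserve the pocket.
3. Optimize the reactant complex and the transition state for attack at each carbon with B3LYP-D3(BJ)/6-31G(d,p). Try other substrate orientations, since docking can miss the best.
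4. At that level, calculate frequencies, zero-point energies and SMD solvation with dielectric constant 4, which mimics the surrounding protein. Add both corrections to 6-311+G(2d,2p) single-point energies.
5. Calculate ΔΔE = E(unwanted transition state) − E(wanted transition state) and ee ≈ tanh(ΔΔE/2RT). Favor large positive gaps, but check the barrier above the reactant complex, because selective variants can be slow.
6. Before ranking new designs, require correct preferences for the parent and known variants of both kinds. Their errors tell you which gaps are ties.
7. Inspect side-chain clashes, contacts below 2.7 Å between the attacking oxygen and ring hydrogens, attack angles far from 145°, and the dihedral between the epoxide C–C bond and the attacked carbon's ring, ideally near zero. Rank by energy, since no single feature explains every variant.

Support for this procedure is limited and retrospective. Allow for errors of around 5 kJ/mol, sometimes more, and trust the direction above the exact ee.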